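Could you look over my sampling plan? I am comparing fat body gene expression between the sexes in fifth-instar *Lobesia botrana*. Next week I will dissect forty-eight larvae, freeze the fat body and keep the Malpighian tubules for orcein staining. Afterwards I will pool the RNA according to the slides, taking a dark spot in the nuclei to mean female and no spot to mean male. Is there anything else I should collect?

Identify testes or ovaries during each dissection, and build your pools from that record. The spot, formed by W chromosome copies, is clear in third-instar females of your species but tiny or absent in their big fifth-instar nuclei. Even flawless slides could therefore send female RNA into your male pools and blur the differences you want. Nobody can give you a standard figure for how many would be missed. If the gonads are unclear, accept a consistent spot as female, but leave spotless animals undetermined and out of both pools.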